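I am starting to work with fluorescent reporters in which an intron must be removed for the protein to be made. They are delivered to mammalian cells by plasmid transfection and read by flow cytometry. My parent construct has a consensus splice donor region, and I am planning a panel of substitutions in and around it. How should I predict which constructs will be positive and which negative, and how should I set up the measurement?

In overexpressed reporters with consensus flanks, either of the first two intron bases can be changed alone and a substantial fluorescent population remains. The flanks probably maintain U1 pairing, while high copy number makes up for imperfect splicing. Predicting from how rare a donor is in genomes would therefore label many working constructs as dead.

Score each construct against consensus at three elements: the final exon base, the donor dinucleotide, and intron positions three to six. Then predict from the combination.

- One donor substitution with intact flanks should stay on, possibly near the parent's percentage.
- Two donor substitutions should be off.
- One donor substitution with either flank altered should be off.
- Two altered flanks can silence even a canonical dinucleotide.

Transfect the panel and parent with a marker in your own cells, and read them on day three with shared gates. Record brightness as well as percent positive, which can saturate. These expectations derive from a single intron in two cell lines, so your panel is also their test. Claims about splicing efficiency or junction choice need RNA measurements.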